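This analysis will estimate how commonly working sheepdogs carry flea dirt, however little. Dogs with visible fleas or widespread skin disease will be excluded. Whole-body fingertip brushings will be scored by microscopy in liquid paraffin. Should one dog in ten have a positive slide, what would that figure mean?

It would represent microscopy positives only. Wet blotting paper flags more such dogs, chiefly lightly contaminated ones, and on halved samples the either-test total is roughly double the slide count.

We will therefore reserve half the debris for white blotting paper, adding three drops of sterile water and reading reddish halos after ten minutes' drying. Since bloody crusts may contribute, halos will be matched to dirt particles marked beforehand at ×40.

Halving is not assumed to beat whole-sample testing. If the extra halos are dirt, our initial definition will accept either positive.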